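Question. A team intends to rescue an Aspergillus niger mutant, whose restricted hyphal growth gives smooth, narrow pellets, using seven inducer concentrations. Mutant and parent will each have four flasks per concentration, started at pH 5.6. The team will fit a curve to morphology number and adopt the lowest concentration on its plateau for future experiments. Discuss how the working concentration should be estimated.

Model answer. The fitted variable combines distinct traits, so a plateau could mean either that change has stopped or that changes are balancing. Total bending in a crawling nematode, for example, can remain constant while the animal trades turning for undulation.

Here improving aspect ratio can be balanced by declining solidity, because normal surface hyphae return patchily and fray the outline. Morphology number may then level off while rescue continues, and the team would adopt too little inducer.

They should instead calculate gaps from the matched parent for diameter, aspect ratio and pelleted percentage, with intervals across flasks, and choose the concentration beyond which these stop narrowing. Reduced solidity should count against a concentration only if images show damage rather than healthy outgrowth.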